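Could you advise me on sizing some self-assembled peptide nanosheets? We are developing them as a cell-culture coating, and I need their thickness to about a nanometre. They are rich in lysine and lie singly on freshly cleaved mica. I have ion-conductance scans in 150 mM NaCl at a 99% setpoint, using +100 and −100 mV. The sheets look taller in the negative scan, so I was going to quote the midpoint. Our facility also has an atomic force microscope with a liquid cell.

Please measure the thickness on that atomic force microscope, in buffer at about 100 pN. Your sheets and the mica differ in charge, and the pipette rides highest over neutral surfaces, dipping closer for either sign. Reversing voltage roughly mirrors this behaviour, so the midpoint could still miss by nanometres. You have no stacked, identically charged faces to cancel the effect, and modelling it would give only an estimate. Keep both scans, though. Multiplying h(−100) − h(+100), in nm, by 5.8 estimates sheet charge minus mica charge in mC/m², although that factor is untested on peptides.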